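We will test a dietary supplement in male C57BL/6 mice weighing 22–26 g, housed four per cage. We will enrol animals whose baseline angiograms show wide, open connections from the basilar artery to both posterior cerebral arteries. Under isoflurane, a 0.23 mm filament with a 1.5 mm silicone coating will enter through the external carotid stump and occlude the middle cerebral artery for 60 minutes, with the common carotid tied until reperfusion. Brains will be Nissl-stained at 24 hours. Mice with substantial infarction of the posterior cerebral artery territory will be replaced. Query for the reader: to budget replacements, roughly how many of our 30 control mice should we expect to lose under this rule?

Start with how the posterior territory could lose its blood. In a mouse, the posterior cerebral artery is fed largely from the internal carotid, so a filament on its way to the middle cerebral artery passes its origin. The back-up supply comes from the basilar side, through connections that are often tiny or absent in C57BL/6 mice. Substantial posterior infarction generally needs the carotid supply to fail and the back-up to be inadequate.

Now compare the lengths. The posterior and middle cerebral origins lie very roughly 1.5 to 2 mm apart, and the coated tip sits at or just beyond the middle cerebral origin. A 1.5 mm coating should therefore often leave only the thinner, bare shaft beside the posterior opening. The margin is small, and tying the common carotid reduces forward flow anyway, so we should assume that the basilar side must do the work for the whole hour.

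Can it? Flow at a given pressure rises with roughly the fourth power of diameter, so a connection twice as wide carries about sixteen times as much. Your enrolment rule selects exactly these vessels. They need only keep flow above roughly a third of normal to prevent most infarction over 60 minutes. Loss rates expected for unselected mice therefore do not apply.

A few routes to failure remain. Isoflurane lowers blood pressure, but ordinary doses should not defeat a wide connection. A clot or misplaced filament could, occasionally. Small deep branches of the carotid may also be blocked, leaving patches of hippocampal or thalamic damage on Nissl sections, but these should seldom amount to substantial posterior infarction. The narrow weight range keeps filament fit reasonably consistent.

Expect to lose about one of the 30 controls under this rule, and budget three replacements. I am fairly confident that the loss will be between zero and three, although this is an estimate from anatomy rather than a measured rate.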